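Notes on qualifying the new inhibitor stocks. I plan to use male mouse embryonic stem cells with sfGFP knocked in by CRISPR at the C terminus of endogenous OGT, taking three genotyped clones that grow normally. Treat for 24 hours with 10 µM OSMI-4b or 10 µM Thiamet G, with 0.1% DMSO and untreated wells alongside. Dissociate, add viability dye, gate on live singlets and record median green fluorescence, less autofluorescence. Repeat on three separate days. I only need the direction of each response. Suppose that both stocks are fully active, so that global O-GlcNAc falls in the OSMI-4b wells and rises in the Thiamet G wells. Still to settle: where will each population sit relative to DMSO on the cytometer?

Let's begin with what green measures, which is the amount of OGT protein. Cells adjust that amount to oppose changes in O-GlcNAc, largely through a detained intron in the OGT transcript. Low O-GlcNAc favours productive splicing and more OGT, while high O-GlcNAc favours detention and less. Our C-terminal knock-in keeps that intron and the native promoter. Since OGT is X-linked and the cells are male, we are also watching the only copy.

Is 24 hours long enough? Splicing responds within a few hours, and sfGFP matures in roughly tens of minutes, so an increase has plenty of time to appear. A decrease is slower because existing protein must disappear. But these cells double roughly every 12 to 16 hours, so even with no degradation, only about a quarter to a third of the original protein per cell remains after a day. If synthesis halved, we would end up at roughly 60 to 70% of control, or lower with turnover. Even long-lived GFP cannot hide that.

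Could we run short of signal? Endogenous OGT gives modest fluorescence, so autofluorescence matters. If the reporter only equalled background, a 30% fall would be a 15% fall in raw signal, which medians from thousands of cells can still resolve. A drug-induced change in cell size or background would have to be comparably large and opposite to mask it, which is unlikely at these ordinary doses, with dead cells excluded. Feedback also cannot erase our stimulus, since we have stipulated that O-GlcNAc moves in both treatments.

We should therefore see OSMI-4b shift the population to the right of DMSO, with higher median green, and Thiamet G shift it to the left, with lower median green. The Thiamet G shift may be the smaller one, with overlapping histograms. Untreated cells should sit essentially on top of DMSO.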